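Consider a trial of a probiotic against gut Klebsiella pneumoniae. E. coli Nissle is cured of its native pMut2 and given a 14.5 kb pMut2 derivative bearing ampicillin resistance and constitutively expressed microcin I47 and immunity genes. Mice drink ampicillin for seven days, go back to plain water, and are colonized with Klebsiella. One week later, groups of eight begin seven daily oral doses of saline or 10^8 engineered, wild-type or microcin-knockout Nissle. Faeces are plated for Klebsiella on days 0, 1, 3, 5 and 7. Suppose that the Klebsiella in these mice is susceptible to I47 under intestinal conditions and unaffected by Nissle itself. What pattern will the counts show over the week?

Microcin I47 is a small antibacterial peptide carrying a siderophore, which susceptible enterobacteria take up through their iron receptors. The engineered Nissle makes it continuously and is protected by the immunity gene, so suppression depends on having plasmid-bearing cells in the gut.

With the ampicillin long gone, could the enlarged plasmid be lost fast enough to hide the effect? Most cells would have to lose it within a day of dosing. However, pMut2 is naturally maintained in Nissle without selection, and curing the native copy removes competition from an incompatible plasmid. Each day also brings a fresh 10^8 producers. Even assuming a loss of 1% per division over roughly ten divisions a day, about 90% would still carry it when the next dose arrived. Plasmid loss is too slow to matter on this schedule.

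All four groups should therefore start with similar Klebsiella counts on day 0. Counts in mice given engineered Nissle should then fall below the others, perhaps only slightly on day 1, with a clearer gap over days 3 to 7. The saline, wild-type and knockout groups should track one another at higher levels, sharing any downward drift as the normal flora recovers. The size of the drop cannot be fixed from this information, and it need not reach clearance, but the engineered group will end the week lowest, with the knockout comparison tying that reduction to I47.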